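Imaging inner-ear hair cells with a calcium dye is meant to reveal how far calcium falls when their mechanically gated channels close. The top of each cell stays bright regardless, probably because organelles there trap dye. Including that region understates the fall, so one measures the lower half.

Pulling a protein complex out of an extract can test whether the kinase Akt changes its composition. Akt binds very few of the complexes, however, and the untouched majority hides the change. Capturing Akt itself collects the affected ones.

In both, a real response is averaged with signal that stays put.

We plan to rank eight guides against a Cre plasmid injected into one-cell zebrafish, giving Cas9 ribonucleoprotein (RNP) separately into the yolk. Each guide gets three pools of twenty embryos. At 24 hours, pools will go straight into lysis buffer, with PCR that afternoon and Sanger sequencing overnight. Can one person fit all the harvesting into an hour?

The timetable depends on which DNA should be collected, so match the parts first.

| | Responds | Dilutes | Selection |
|---|---|---|---|
| Hair cell | Cytosolic dye | Probably trapped dye | Lower half |
| Complex | Akt-bound pool | Unbound pool | Akt capture |
| Embryo | Nuclear plasmid | Probably cytoplasmic plasmid | Nuclear isolation |

Direct lysis will understate editing by an unknown amount, and useful guides may register nothing. As with the complexes, the selection must happen at the bench, because a sequence trace has no regions to crop.

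Allow more than an hour, and stagger the injections so that batches are harvested at equal ages. Inject about 3 fmol of RNP, twice the genomic dose. Dechorionate, wash and homogenise each pool on ice, then spin at 10,000 × g for 8 minutes. Pass the resuspended pellet through a 1 M sucrose cushion twice, at 5,000 × g for 8 minutes each. Reserve another 2–3 hours for digesting the nuclei with proteinase K at 55°C, and 10 minutes at 95°C, before PCR.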